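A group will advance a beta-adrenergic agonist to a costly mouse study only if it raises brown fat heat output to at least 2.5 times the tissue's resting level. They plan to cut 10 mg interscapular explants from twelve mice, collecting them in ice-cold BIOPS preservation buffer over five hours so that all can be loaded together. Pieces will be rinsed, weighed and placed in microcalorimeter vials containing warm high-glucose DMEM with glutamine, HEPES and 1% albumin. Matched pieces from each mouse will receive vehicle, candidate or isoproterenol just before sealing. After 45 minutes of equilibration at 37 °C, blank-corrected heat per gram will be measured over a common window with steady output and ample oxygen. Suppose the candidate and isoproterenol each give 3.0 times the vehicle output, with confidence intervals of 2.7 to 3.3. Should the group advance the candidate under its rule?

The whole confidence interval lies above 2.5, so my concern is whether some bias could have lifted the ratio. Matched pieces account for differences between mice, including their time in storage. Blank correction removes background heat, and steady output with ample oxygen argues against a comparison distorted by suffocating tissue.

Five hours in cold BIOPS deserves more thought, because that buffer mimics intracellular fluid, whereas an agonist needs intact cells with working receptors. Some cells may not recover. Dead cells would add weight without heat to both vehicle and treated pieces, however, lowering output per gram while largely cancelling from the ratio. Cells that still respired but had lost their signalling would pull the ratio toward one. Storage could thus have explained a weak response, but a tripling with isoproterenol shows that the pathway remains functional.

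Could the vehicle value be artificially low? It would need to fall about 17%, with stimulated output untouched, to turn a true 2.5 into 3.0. That is a small loss, and the two outputs need not suffer equally. Resting heat depends on the ongoing work of intact cells, whereas stimulated heat comes largely from uncoupling the mitochondria that BIOPS is designed to protect. A steady trace after rewarming could simply be steady at a depressed level. Matching cannot reveal this, because every piece was chilled, and the isoproterenol ratio shares the same denominator.

Reasoning shows only that the risk is open. Its size had to be measured, and limited experimental evidence suggests that cold BIOPS can roughly halve basal heat despite rewarming while largely sparing stimulated output, for reasons that remain unsettled. A response of about twofold can then read as threefold, which would reverse this decision.

I would not advance the candidate on these data. The group should repeat the three treatments on pieces held from dissection at 37 °C in their supplemented DMEM, for no more than six hours. A few pieces cut just before loading will show whether absolute basal heat per gram has survived the wait. The candidate should go forward only if it still reaches 2.5 times that resting level.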